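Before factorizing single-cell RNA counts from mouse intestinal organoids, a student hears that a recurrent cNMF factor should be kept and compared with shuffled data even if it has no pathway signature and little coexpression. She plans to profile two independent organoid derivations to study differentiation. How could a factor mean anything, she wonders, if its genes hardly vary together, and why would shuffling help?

Start from the model. Expression of gene g in cell c is approximated by the sum over factors k of usage(c,k) × weight(k,g). A cell receives high usage whenever that factor improves its fit. Two cells can thus score highly through different subsets of the factor's genes, and nothing requires those genes to share a pathway.

Sequencing then samples only a fraction of each cell's transcripts. Different subsets could reflect different biology, or a weak, uniform rise that is detected patchily. Which explanation applies is unsettled, but deleting the factor loses real signal under both. High usage alone also cannot establish a shared state.

In ARID1A-depleted pancreatic cancer cells, such a factor captures nonrandom differences, its top cells are less alike than those of coherent programs, and its usage tracks the entropy of chromatin accessibility across clones. For organoids, this is an untested possibility.

Factorization returns factors even from noise, so a reference is needed. Shuffling each gene separately preserves its distribution while destroying its relationships with other genes. The procedure follows:

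1. Make each cell's usages sum to one.
2. Take every factor's top 20 genes and top 5% of usage-positive cells.
3. Sample up to 100 cells 200 times, computing median cell-cell and gene-gene Pearson correlations.
4. Recompute coexpression in usage percentiles 0–25, 25–50, 50–75, 75–95 and 95–100 to see whether it emerges at high usage.
5. Shuffle 1,500 variable genes plus the factor's top 50 across cells, refit the same number of factors, and score them identically, 30 times.
6. In each tail, calculate (1 + null scores at least as extreme)/(1 + all null scores). Double the smaller value, capped at one, for a two-sided similarity P value.

The pattern to look for is persistently weak coexpression with cell similarity below the null. Technical factors might also pass, so seek it in both derivations. The student should keep the factor under a neutral number and report it as reproducible nonrandom variation when both show that pattern.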